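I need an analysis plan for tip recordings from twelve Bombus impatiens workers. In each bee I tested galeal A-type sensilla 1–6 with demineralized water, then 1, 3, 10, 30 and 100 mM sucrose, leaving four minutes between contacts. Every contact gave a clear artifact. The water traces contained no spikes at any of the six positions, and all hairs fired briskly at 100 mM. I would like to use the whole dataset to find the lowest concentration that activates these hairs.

Counts like yours arise when the pipette solution enters a hair's terminal pore and excites the neurons inside. They can include firing caused by the water as well as by the sugar dissolved in it.

That mixture causes trouble on the Bombus terrestris galea, where hairs 4–6 fire more to water than hairs 1–3. Their water spikes cannot be sorted from the main sugar neuron's, and they fade as solute is added, so the blank overstates the background. Thresholds in that case should come from hairs 1–3.

You have tested water at all six positions in your own species and obtained no spikes. The artifacts and strong sucrose responses show that the contacts and hairs were working. With no water firing to suppress, your blank is a valid baseline, and you can use all six hairs.

1. Keep the complete series. Your four-minute rests are adequate.
2. Score the second that begins 0.1 seconds after the artifact.
3. Inspect spike intervals to isolate the main neuron. In B. terrestris, it fires singly and in bursts spaced at 5–10 ms, while doublets under 2.5 ms include another cell's spike. Check that your traces behave similarly before discarding those extras.
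4. Leave the hairs unaveraged and fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration categorical.
5. Choose the error distribution by examining residuals. An all-zero water group makes ordinary Wald tests from a log-link count model unreliable, so obtain the water comparisons from exact paired sign tests, with bees as the units.
6. Apply Holm's correction to the five comparisons. Give the lowest concentration that significantly exceeds water, along with the step below it.

Describe the result as the activation threshold of these sensilla. Closer concentration steps might lower it, and the behavioral limit may differ.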